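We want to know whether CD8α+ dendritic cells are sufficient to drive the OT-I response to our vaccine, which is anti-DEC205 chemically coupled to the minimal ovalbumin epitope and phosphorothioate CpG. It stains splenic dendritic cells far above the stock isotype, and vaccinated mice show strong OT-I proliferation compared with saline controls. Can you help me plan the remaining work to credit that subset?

First establish where the vaccine binds, because the epitope and CpG can each attach it to cells lacking DEC205. Stain both subsets alongside an isotype carrying matching cargo. Compete 15 minutes beforehand with 100 µg/ml unlabelled antibody, 15 µM unbiotinylated epitope or 5 µM non-stimulatory phosphorothioate oligonucleotide, alone and combined. Prior evidence is limited, so measure each reduction. If epitope competition lowers staining, switch to genetically fused antigen or a longer peptide, and recheck with CpG attached. Then compare uptake and priming in vivo against the loaded isotype before crediting any subset.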